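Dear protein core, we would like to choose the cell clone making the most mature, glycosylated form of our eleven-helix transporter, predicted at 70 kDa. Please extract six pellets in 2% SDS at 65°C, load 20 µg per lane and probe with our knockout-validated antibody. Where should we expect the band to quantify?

Antibody specificity is the usual worry, but your knockout validation covers that. My concern is the harsh treatment before measurement, which can generate forms the sample never contained. Chemists meet this when coupling amino esters with hot base gives extra stereoisomers, probably through reversible proton removal.

Your hot SDS could similarly create a band, leaving you ranking clones by an artifact and undercounting monomer. Even at 65°C, most of a multipass protein can become a crisp aggregate about 25% above the monomer, just where you would expect a glycoform. The real glycosylated monomer may run below 70 kDa, because its helices bind SDS unusually.

Please send a spare pellet. We will extract its membranes overnight in 1% dodecyl maltoside at 4°C, denature overnight at room temperature, and run both preparations together. An upper band that gains at the lower one's expense in the heated lane is probably aggregate, and shouldn't be scored as mature protein.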